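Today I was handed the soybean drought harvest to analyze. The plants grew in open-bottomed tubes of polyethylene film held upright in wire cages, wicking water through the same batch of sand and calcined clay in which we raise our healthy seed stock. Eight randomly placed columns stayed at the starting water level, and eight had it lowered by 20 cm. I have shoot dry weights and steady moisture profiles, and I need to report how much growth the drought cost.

The natural first move is to compare mean shoot weights and express the difference as a percentage of the control. That works provided the controls represent healthy growth, so I have considered whether anything here would undermine them.

I would hesitate if the mix had been packed against bare PVC, because wick-watered soybean can end up stunted and shallow-rooted that way even with ample water. Our columns have polyethylene film for walls, which is just the surface a sleeve would supply. An unfamiliar clay would also give me pause, since good wicking does not exclude leaf necrosis or early death, but this batch already carries our plants through to seed. I have no reason to ask for a liner comparison or another clay test.

I will go ahead with the ordinary analysis. After plotting the individual weights, I will calculate the percentage reduction as 100 × (1 − drought mean / control mean). Treating each column as one replicate, I will also report the difference in grams with its Welch 95% confidence interval.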